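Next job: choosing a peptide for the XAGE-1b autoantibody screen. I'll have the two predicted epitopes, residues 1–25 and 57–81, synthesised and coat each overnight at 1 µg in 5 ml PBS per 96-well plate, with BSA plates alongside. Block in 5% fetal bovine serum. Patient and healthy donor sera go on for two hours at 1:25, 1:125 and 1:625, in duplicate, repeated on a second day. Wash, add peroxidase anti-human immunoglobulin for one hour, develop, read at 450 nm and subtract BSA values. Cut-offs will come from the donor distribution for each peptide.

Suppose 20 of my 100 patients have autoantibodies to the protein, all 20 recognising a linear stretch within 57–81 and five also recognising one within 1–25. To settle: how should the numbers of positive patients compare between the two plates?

We can follow the peptide onto the plastic first. One microgram in 5 ml gives about 10 ng per 50 µl well, or roughly 3–4 pmol of a 25-residue peptide. That is a light coat, and some will be lost in washing or lie with its epitope hidden. The two sequences need not stick equally well, so could we lose the 57–81 signal altogether? Even if only 1% remains accessible, we have capacity for a few nanograms of IgG, which a peroxidase ELISA can detect. Unequal coating could cost us weak responders, but reversing a fourfold lead would mean missing more than three quarters of them. That takes a near failure of coating, which is possible but not the likeliest outcome for a peptide this long.

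Next we add serum. The epitopes are linear and contained within the peptides, so we lose nothing by lacking the folded protein. Some people have antibodies to bovine proteins in the block, but the BSA plates receive the same block, so subtraction should remove most of that signal. The dilution series helps where background is high, and each peptide's donor cut-off allows for what remains.

Finally we count. The five patients recognising 1–25 are among the twenty recognising 57–81, and each plate gets its own aliquot, so neither peptide takes antibody from the other.

We should therefore see about 20 positives on 57–81 and about five on 1–25, roughly four to one, with those five positive on both. Weak sera may fall below the cut-off, and a threshold near the donors' 97.5th percentile would add about two false positives per peptide. We would choose 57–81, since 1–25 adds no true positives. If 57–81 came out unexpectedly blank, we would check its coating with a biotin-anchored version before rejecting it.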